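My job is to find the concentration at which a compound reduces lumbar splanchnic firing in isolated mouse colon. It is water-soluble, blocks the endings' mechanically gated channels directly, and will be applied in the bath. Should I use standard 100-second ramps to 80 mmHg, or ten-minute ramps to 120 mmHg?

Choosing the quicker test makes me hesitate, because a short challenge can miss a process that joins in only under sustained demand. That is how inhibitors of substance P release get overlooked here. Brief ramps show no detectable contribution from the peptide, probably because it needs longer to be released, while prolonged ones owe it about a third of their response.

For that to affect me, my target would have to sit idle during the short ramp. But this compound blocks the conversion of stretch into an electrical signal, which is at work as soon as the endings respond to pressure. Brief ramps suit such blockers. I'll use the standard 0–80 mmHg ramp at 6 mL/h, establish stable baselines, and compare each concentration with vehicle as usual.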